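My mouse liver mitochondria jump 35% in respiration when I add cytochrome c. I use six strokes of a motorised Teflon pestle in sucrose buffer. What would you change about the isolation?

I'd homogenise more gently first. A 35% jump points to outer membrane damage, and good liver preparations usually stay below about 10 to 15%. In order of likely benefit:

1. Reduce the shear. Mince finely, then use three or four slow strokes at about 500 rpm with a loose pestle, avoiding suction on the upstroke. Accept some unbroken tissue.
2. Check the buffer, since low osmolarity, calcium and fatty acids all promote swelling. Use 250 mM sucrose, 10 mM HEPES, 1 mM EGTA and 0.5% fatty acid-free BSA at pH 7.4, about 10 mL per gram.
3. Handle the pellet gently. Clear at 800 g, then pellet and wash at 7,000 g, each for 10 minutes at 4°C. Discard the fluffy top layer, which is rich in damaged mitochondria, and resuspend with a cut tip.
4. Keep the stock concentrated and on ice, and use it within four hours.

To find the cause quickly, split one liver between your current method and three gentle strokes. Add 10 µM cytochrome c only once respiration with saturating ADP has plateaued, because a rate that is still climbing exaggerates the response.

If both halves respond strongly, remake the isolation and respiration buffers and use detergent-free glassware. If that fails, homogenise by hand with a loose Dounce.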